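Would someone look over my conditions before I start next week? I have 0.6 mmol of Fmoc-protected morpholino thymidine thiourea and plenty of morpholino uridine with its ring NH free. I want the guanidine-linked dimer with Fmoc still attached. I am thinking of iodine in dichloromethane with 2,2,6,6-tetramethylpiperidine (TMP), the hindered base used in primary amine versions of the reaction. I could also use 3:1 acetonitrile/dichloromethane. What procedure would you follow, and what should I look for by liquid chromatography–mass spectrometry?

The most important change is to replace TMP with a large excess of N-ethylmorpholine (NEM). The four methyl groups make TMP look unreactive, but it still has an NH, and with your two partners it competes for the iodine-activated thiourea. TMP adducts end up as the major side products, and you get less dimer.

NEM has no NH. Using it in excess raises the yield of this coupling, and Fmoc stays on. It also does better here than pyridine, triethylamine or 1-methylimidazole. DABCO works well too, but it precipitates with iodine.

Stay with dichloromethane alone, because your thiourea does not dissolve in 3:1 acetonitrile/dichloromethane.

The quantities, timing and wash below are a first pass, so confirm them before committing the whole batch. You can scale them down to save material.

1. Dissolve 0.11 mmol of morpholino uridine in 2–4 mL of dry dichloromethane.
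2. Add 0.12 mmol of iodine, which is about 30 mg.
3. Add 1–2 mmol of NEM.
4. Add 0.10 mmol of the thiourea last.
5. Stir at room temperature and sample at 15, 30 and 60 minutes. Stop when the product no longer increases.
6. Evaporate the solvent, extract with ethyl acetate, wash with aqueous thiosulfate to remove leftover iodine, and purify.

In the crude samples, your dimer has a neutral mass equal to the thiourea plus the morpholino uridine minus 33.99 Da. A species 222.07 Da lighter would indicate Fmoc loss. The TMP adduct you are avoiding would have a neutral mass 107.16 Da above the thiourea. Measure the dimer peak against an internal standard so that different runs can be compared.

To settle the amount of base, run the small reaction with 5, 10 and 20 equivalents of NEM relative to thiourea. Pick the loading at which the yield levels off, and use it for the rest of your material.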